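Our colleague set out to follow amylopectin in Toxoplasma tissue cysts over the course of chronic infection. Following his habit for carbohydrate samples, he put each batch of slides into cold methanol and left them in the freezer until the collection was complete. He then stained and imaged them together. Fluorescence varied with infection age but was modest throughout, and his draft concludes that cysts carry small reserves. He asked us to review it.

Prepare new slides with 30 minutes of fixation in 4% paraformaldehyde, and refrigerate them at 4 °C in phosphate-buffered saline until staining. Alcohol protects soluble glycogen, but cyst amylopectin is water-insoluble, and methanol fixation with storage at −20 °C reduces its periodic acid–Schiff fluorescence. The draft's pattern over time can stand, whereas the claim of small reserves may reflect slide handling. Because the loss has only been described qualitatively, process one preparation both ways to gauge it, and keep the old and new intensities in separate analyses.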